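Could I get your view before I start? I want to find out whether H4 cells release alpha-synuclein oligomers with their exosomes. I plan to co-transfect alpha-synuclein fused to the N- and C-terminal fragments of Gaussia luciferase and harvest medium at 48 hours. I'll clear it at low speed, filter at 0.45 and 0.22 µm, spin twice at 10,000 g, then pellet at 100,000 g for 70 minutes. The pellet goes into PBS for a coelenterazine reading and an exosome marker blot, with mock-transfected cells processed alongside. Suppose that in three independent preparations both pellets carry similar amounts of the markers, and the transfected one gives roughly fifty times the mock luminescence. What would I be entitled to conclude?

Let me start with what makes the light. Neither Gaussia fragment has much activity alone, so a strong signal means that the alpha-synuclein fusions have come together. That indicates at least dimers, although it doesn't tell you their size. Fifty times mock in three preparations is far beyond coelenterazine background, and similar marker levels show that you haven't simply recovered more vesicles from the transfected cells.

Your filters and 10,000 g spins should remove cells, debris and most large vesicles. Free monomers and small soluble oligomers sediment poorly in 70 minutes at 100,000 g, so the pellet is reasonably called exosome-enriched. Larger protein assemblies can sediment there too, which is why I'd describe the signal as being in that fraction.

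I do wonder whether the tags could be sending the protein there, since each is a sizeable addition to a 14 kDa protein. For that to mislead you, the fragments would have to create a route that alpha-synuclein doesn't otherwise take. But they aren't membrane anchors or recognised exosome-targeting sequences, and the usual split constructs omit Gaussia's secretion signal. Alpha-synuclein itself binds curved membranes, and the untagged protein is a known component of extracellular vesicle preparations. The tags and overexpression might shift the amount released, but you are asking whether release occurs, so I wouldn't hold up the experiment over this.

Go ahead as planned. With that result, you could conclude that H4 cells expressing these fusions release alpha-synuclein oligomers, meaning dimers or larger, that are recovered in the exosome-enriched fraction.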